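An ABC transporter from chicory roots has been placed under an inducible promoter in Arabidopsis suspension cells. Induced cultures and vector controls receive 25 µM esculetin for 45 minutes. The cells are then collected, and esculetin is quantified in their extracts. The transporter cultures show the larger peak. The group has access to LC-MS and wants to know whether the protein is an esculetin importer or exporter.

Measure esculetin together with its conjugates, in the medium as well as the cells, before naming a direction.

**1. Why is the larger peak insufficient?**

Plant cells can glycosylate much of a coumarin dose within an hour and keep the products. An exporter may greatly reduce this store while raising free esculetin, so cells that hold less overall appear to hold more. Delivery of glycosides to an internal compartment that hydrolyses them is one unproven explanation. Evidence on how common the reversal is remains thin.

**2. How should the experiment be done?**

Begin with LC-MS of fed and unfed controls to reveal background and derivatives. Search for an extra 162.053 Da per hexose, allowing for isomers. If metabolism proves negligible, esculetin alone in cells and medium will do.

Feed cultures of equal density, giving the controls the same inducer. Filter and immediately freeze both fractions. Extract the cells in acidified methanol, then quantify every form in extract and medium, calibrating glycosides with a standard such as esculin.

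Convert to moles per incubation and add up the cellular forms (C) and those in the medium (M). Calculate retention as C/(C + M). Calculate recovery as (C + M)/amount added, since a line that loses more compound can seem to transport it.

**3. What may the group conclude?**

Reduced retention with extra compound outside supports net export, whatever the free peak does. Increased retention with less outside supports import. Equal retention with a changed ratio of free to conjugated compound suggests altered metabolism or compartmentation.

As checks, weaker enrichment than H⁺-ATPase in plasma membranes over microsomes would suggest an internal pool of transporter, and silencing an exporter should lower root secretion and increase stored conjugates. Whether esculetin or a glycoside is the actual cargo requires a cell-free test, such as purified protein in liposomes.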